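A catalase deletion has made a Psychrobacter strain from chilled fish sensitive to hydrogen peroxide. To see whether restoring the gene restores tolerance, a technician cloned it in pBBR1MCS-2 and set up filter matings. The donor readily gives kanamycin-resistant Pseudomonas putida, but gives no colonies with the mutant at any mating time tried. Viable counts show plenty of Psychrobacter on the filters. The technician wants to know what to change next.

The same donor succeeds with Pseudomonas, so it can mobilize the plasmid. That says nothing about whether Psychrobacter can copy it.

To form a colony, a recipient must acquire intact DNA, maintain it and grow under selection. The expected count is approximately

C = N × t × m × s,

where N is the number of recipients and t, m and s are the probabilities of passing each successive stage. Adjusting the mating mainly changes t. If m is zero, C remains zero. This can happen with pBBR1MCS-2 in Psychrobacter, whatever its reputation for host range. Support for that is preliminary and varies by laboratory, and at least one strain can be complemented with the plain vector. We therefore need a test that changes m in this mutant.

1. Supply replication machinery from the genus. Obtain a shuttle version of the backbone, or insert a native Psychrobacter plasmid's replication gene with its promoter and origin. Preserve the marker, mobilization functions and replication in E. coli. Avoid close relatives of resident plasmids, since incompatibility would lower m.
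2. Mate both versions, empty, into the mutant under identical conditions, and calculate C/N for each. With t and s roughly matched, colonies from the shuttle alone implicate m.
3. If both counts are zero, the comparison cannot identify the failing term. Check these two donors with P. putida, then examine selection, restriction of incoming DNA and other replicons.
4. Purify transconjugants and recover intact plasmid, because resistance alone does not prove independent replication.
5. Grow them without antibiotic for the full duration of the planned experiment, plate nonselectively and test the colonies. Retention equals the number still resistant divided by the number tested.
6. Clone the catalase gene into the validated backbone and compare peroxide tolerance with an empty-vector control.

Only the last step needs the gene. For the next untested strain, the economical order is thus to start with an empty native-replicon shuttle and clone afterward.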